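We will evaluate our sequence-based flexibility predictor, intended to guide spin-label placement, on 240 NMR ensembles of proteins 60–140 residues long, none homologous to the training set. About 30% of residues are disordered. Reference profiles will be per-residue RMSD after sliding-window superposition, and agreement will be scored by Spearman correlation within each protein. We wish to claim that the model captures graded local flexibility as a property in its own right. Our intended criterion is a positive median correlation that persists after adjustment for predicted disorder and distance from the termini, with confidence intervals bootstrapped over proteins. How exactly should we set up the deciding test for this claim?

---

Excluding homologs limits training leakage, sliding-window superposition reduces artifacts from domain motion, and bootstrapping proteins respects the dependence among neighboring residues. The harder question is whether a model with no knowledge of graded flexibility could still pass.

With about 30% of residues disordered, merely separating disordered from ordered residues can produce a substantial Spearman correlation. Adjusting for predicted disorder does not fully remove this, because that prediction is imperfect. A model that simply locates disorder more accurately would retain a positive partial correlation, and 240 proteins could make that remainder look convincing. Distance from the termini helps with tails but misses internal disordered segments. The comparison must therefore be made among residues whose state is established experimentally.

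A similar shortcut remains inside folded regions. Local RMSD tends to be small in helices and larger in loops, so recognizing secondary structure could also pass for predicting a continuous property. Comparing residues within the same structural class addresses this. Finally, ensemble spread reflects restraint density and refinement as well as motion, which limits what any positive result means.

The intended criterion thus carries a substantial risk of a false positive, and the deciding test should be restricted to experimentally ordered residues. Define these beforehand, preferably from chemical shifts, without using the model or the reference RMSD, and exclude windows overlapping disordered segments. Within each protein, calculate the partial Spearman correlation, controlling for observed helix, strand or loop assignment alongside the two planned covariates. Require a preset minimum of residues, perhaps thirty, and a 95% bootstrap interval for the median that lies above a preset meaningful margin, such as 0.1.

Passing would support prediction of graded local ensemble variability, a reasonable proxy for flexibility. If the correlation vanishes, the evidence supports only recognition of disorder and secondary structure.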